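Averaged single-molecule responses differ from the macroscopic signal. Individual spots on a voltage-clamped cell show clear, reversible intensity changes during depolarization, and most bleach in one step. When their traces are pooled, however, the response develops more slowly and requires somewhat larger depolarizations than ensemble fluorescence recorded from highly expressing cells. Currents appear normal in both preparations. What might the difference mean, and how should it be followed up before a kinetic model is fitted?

Most likely, the two measurements sample different channels or conditions. Equivalent molecules should average to the ensemble response, and normal whole-cell currents do not establish that the imaged channels behave normally.

- If you image against the coverslip, suspect the local clamp first. Membrane sealed to glass charges through a high resistance, so voltage steps arrive late and can fall short. Measure ensemble fluorescence from the footprint with identical optics. If that is also slow and shifted, check charging with the fast voltage dye di-8-ANEPPS, since adhesion could also alter gating. Slow charging needs a conductive cushion thin enough for TIRF, as merely reducing adhesion barely widens the gap. For peeled oocytes, coat clean glass with high-molecular-weight polyethylenimine in saline for 30 minutes and rinse well. It cushions despite its positive charge, but recheck with the dye, especially for other cells or submillisecond kinetics.

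- Selection is the next suspect, because choosing clear responders can favour slow transitions. Average all spots without response-based selection, normalisation or idealisation, aligned to the voltage step. Recovery of the ensemble response implicates the analysis.

- Camera integration can slow the response, while intense illumination can alter dye behaviour or damage channels. Check timing with an LED pulse, then vary frame rate and power separately.

- Expression or labelling density may matter through dye interactions, limiting partner subunits or series resistance. Sparse labelling of highly expressing cells separates labelling from expression effects.

Start with the footprint comparison and the reanalysis, bootstrapping by cell. Match temperature and holding potential, and use pulses that reach steady state, since slow responses otherwise appear shifted. If the difference persists, fit the datasets separately, including camera integration and missed events, before adding states to reconcile them.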